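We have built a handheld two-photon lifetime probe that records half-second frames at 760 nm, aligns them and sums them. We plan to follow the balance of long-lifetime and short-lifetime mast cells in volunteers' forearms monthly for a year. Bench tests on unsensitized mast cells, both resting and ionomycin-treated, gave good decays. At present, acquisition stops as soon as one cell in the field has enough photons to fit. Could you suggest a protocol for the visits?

The most important change is to your stopping rule. On the bench, the groups differ modestly and long-lifetime cells are brighter. In living dermis, expect short-lifetime cells to be brighter by about 2.5 to 2.7 times. One of them will end acquisition while its long-lifetime neighbors have only around 40% of the photons they need, so those neighbors may be overlooked or rejected.

1. Run a pilot with generous frame sums at a fixed, safe power. Aim 80–120 µm deep beside capillary loops. Look for granular cells roughly 10 µm in diameter, including faint ones in holes in the collagen second-harmonic signal.
2. Fit each decay with two components and compute τm = (a1τ1 + a2τ2)/(a1 + a2), with amplitudes a and lifetimes τ. Begin with classes below 800 ps and above 1,000 ps, then inspect your histogram. Allergic skin can bring the long class just under 1,000 ps.
3. Review morphology, since dendritic cells and some macrophages have similar lifetimes. Suspect elastin near 1,600 ps.
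4. Compare the classes at the same depth. The expected ratio rests on a single instrument, so measure it on your probe and across your volunteers' skin tones. Repeat the calibration if power changes, since signal varies with its square.
5. Replace the stopping rule with a fixed number of frames, equal to pilot frames × required photons / pilot photons, using binned counts from the long-lifetime class. If bright cells need six frames, anticipate about sixteen. Set the detection threshold from the dim class as well.
6. Record extra frames in some fields at every visit. Analyze the longer sum with a lower threshold. If the long-lifetime share grows, your routine settings need to be more sensitive.

Otherwise, a seasonal loss of signal, for instance from tanning, could look like a biological shift. Report any trend as a change in lifetime classes, without claiming confirmed activation.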